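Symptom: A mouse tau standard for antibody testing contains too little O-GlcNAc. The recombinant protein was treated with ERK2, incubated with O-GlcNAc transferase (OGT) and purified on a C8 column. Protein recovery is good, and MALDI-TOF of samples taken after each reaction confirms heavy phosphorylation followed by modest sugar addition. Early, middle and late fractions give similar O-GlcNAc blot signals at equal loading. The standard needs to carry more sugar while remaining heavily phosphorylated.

Most people first flatten the gradient and collect smaller fractions. This is unlikely to help, because even a few phosphates can abolish detectable O-GlcNAc enrichment on C8. The probable cause is that the many phosphoforms overlap and hide the sugar's slight effect on retention.

Remedy: Restart with unmodified tau and postpone the kinase.

1. Incubate with OGT for three days, heat at 75°C for 15 minutes and centrifuge.
2. Collect narrow C8 fractions. Divide each fraction's mass gain by 203 Da to count its sugars, and save the richest.
3. Dry the others, desalt into ammonium bicarbonate and dry again. Repeat the OGT reaction and separation.
4. Combine and desalt the enriched material, then treat it with ERK2 and Mg-ATP for five hours at 37°C.

You forfeit a modest boost in OGT labeling but regain the ability to select its product. Overall phosphorylation should hardly change.

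Check: Behavior may differ between tau variants, so confirm on an aliquot that sugar content varies across the peak and that ERK2 matches its performance on sugar-free protein.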